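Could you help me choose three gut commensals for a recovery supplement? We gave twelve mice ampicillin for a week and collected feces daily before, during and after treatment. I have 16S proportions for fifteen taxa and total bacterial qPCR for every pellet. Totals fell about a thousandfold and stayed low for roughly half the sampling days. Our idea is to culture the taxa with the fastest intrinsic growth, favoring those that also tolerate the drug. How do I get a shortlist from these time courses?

Most people would fit a log-ratio Lotka-Volterra model to the proportions and sort by growth rate. With your totals, that ranking could be meaningless. For reference taxon D, load N and dosing indicator u, the model is

d log(pᵢ/p_D)/dt = (gᵢ − g_D) + N Σⱼ(Aᵢⱼ − A_Dj)pⱼ + (Bᵢ − B_D)u.

Using proportions alone fixes N at 1. Although N multiplies only the interactions A, wide swings can leave growth g with no agreement between relative and absolute fits. Interactions hold up fairly well, and drug effects B hold up best.

1. Divide all totals by their overall mean and take the variance. A value near or above 1 is the warning. Having half your samples near zero puts you there already.
2. Smooth proportions as (p + 0.001)/1.015 for your fifteen taxa. Multiply by scaled load to get abundances.
3. Choose as D the always-present taxon with the lowest variance of Δlog p/Δt.
4. Regress daily log-ratio changes on the preceding proportions and dosing. Separately, regress daily log-abundance changes on the preceding abundances and dosing. Use ridge, tuning separate penalties for g, A and B by holding out whole mice.
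5. Subtract D's parameters from the absolute fit, then correlate the fits within each parameter class.
6. Check held-out forecasts against predicting no change, remembering that good forecasts do not validate growth rates.

Keep relative growth rates out of your shortlist. Start with drug effects, re-expressed by subtracting the effect on the taxon steadiest during dosing, and disregard weak ones because their signs may mislead. Use growth from the absolute fit provisionally, then test the candidates in culture.

The evidence for this ordering of trust is thin, and variances far above 1 are untested, so let step 5 show how well it holds in your animals.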